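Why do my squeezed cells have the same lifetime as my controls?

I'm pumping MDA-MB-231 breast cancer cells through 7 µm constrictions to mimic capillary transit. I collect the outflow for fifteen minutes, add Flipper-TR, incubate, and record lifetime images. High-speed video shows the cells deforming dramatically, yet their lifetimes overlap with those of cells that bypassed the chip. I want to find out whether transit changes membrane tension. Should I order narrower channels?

Fix the cells as they leave the chip, having stained them before they enter. A tension response can fade within minutes, so your collection and staining leave ample time for it to vanish, even with narrower channels.

People often dismiss fixation because Flipper-TR responds reversibly and paraformaldehyde leaves most lipids mobile. Nevertheless, cells fixed while stretched can keep a longer lifetime. Here is the procedure.

1. Incubate the live suspension with 1 µM probe for 40 minutes at 37 °C.
2. Move some stained cells into full-strength PBS and some into half-strength PBS, about 274 and 137 mOsm. Fix both while the second lot is still swollen, ideally maintaining each buffer's strength.
3. Run the chip and get one aliquot into fixative within about a minute of the squeeze. Also fix bypass cells and an aliquot rested for ten minutes. Refine that rest with a time course.
4. Give every tube a final 4% paraformaldehyde for 15 minutes at room temperature, followed by two rinses.
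5. Let the cells settle on poly-L-lysine-coated glass and focus on each equator. Match the interval between fixing and imaging across tubes.
6. Fit I(t) = A1·exp(−t/τ1) + A2·exp(−t/τ2) per cell and keep the component with most photons, usually the longer. Look at the maps as well, since an average can conceal patches of long lifetime.
7. Confirm that swollen cells exceed isotonic ones and rested cells approach the bypass value. If the osmotic samples overlap, you can't interpret a flat chip result, so fix earlier or find a way to image live.

Be prepared to resolve shifts of a fraction of a nanosecond. Support for this method is still narrow and the share of live signal retained is unknown, which is why step 7 matters in your line. Report changes relative to identically fixed controls. Lipid composition also affects lifetime, and live calibrations won't give you absolute tension from fixed cells.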